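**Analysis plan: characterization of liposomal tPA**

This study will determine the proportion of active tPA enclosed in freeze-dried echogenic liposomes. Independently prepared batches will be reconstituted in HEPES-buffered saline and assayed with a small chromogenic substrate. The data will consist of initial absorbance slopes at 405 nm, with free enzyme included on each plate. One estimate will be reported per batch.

We will inhibit accessible enzyme with excess PAI-1 and treat the surviving activity as the endpoint. Lysis alone could undercount enclosed tPA, which can cleave small substrates in intact particles.

Percent enclosure will equal **100 × inhibited slope/untreated slope**. The corresponding ratio for samples first lysed with 0.5% Triton will define background. Acceptance requires low background, an inhibitor plateau and near-complete inhibition of free tPA.

Because laboratories disagree about substrate access, analysts must check whether lysis raises detergent-corrected activity, and flag the estimate as probably low if it clearly does.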